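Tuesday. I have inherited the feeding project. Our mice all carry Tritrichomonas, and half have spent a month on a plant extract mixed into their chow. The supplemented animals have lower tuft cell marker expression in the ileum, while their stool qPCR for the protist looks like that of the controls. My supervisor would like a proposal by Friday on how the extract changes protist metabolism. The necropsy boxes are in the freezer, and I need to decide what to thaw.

I cannot yet assume equal colonization. Stool copies can stay flat while cecal numbers drop, and ileal tuft transcripts follow the cecal load. So I will thaw cecal contents, run Tritrichomonas ribosomal DNA qPCR, and plot expression against copies per gram for each mouse. Ileal qPCR fails too often to help, and cecal succinate could look high regardless. If both diets fall along one line, fewer protists is my leading explanation. Metabolism or immune suppression earns a proposal if a gap remains at matching loads. This is untested for extracts, so I will plot stool alongside.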